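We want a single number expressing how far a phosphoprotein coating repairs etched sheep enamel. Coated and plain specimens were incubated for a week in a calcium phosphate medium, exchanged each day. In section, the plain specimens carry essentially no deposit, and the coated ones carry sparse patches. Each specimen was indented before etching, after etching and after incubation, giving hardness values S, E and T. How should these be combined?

The usual approach credits the coating with any hardening beyond the control's, and it fails when mineral accumulates regardless of the surface. That can happen in strongly supersaturated buffers, where spontaneous precipitation probably buries both groups and a slower medium is needed. Here the plain specimens stayed bare for a week. There is no indiscriminate deposit, so the standard derivation holds.

Etching removes mineral and lowers hardness by S − E. Incubation returns an amount T − E. The fraction of the loss regained is therefore

R = (T − E)/(S − E).

On plain enamel, R reflects whatever the medium achieves alone. On coated enamel, it reflects the medium and coating together. Subtraction isolates the coating's contribution:

Effect = mean R(coated) − mean R(plain).

Calculate R per specimen, and attach a confidence interval to the difference. An effect approaching one indicates nearly complete rehardening, although calling it ordered regrowth also requires aligned crystals joined to the enamel. An effect tightly bounded near zero can be accepted as poor performance under these conditions.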